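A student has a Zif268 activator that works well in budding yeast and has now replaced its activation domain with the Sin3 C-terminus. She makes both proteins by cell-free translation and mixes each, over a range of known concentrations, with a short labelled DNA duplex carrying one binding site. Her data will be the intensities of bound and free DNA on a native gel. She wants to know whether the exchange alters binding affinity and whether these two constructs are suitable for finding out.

Start from the DNA that the protein can encounter. With equally frequent bases, one position matches a site of length L with probability 1/4^L. A genome of G bases offers about 2G positions across both strands, so the expected count is 2G/4^L. For 12 million bases, that gives roughly 90 nine-base Zif268 sites and about 0.0001 copies of a 19-base tet operator.

In living yeast, each chance site could bring a corepressor to a needed gene. This is the likely, though unmapped, reason that Zif268 fused to Tup1 or the Sin3 C-terminus can cripple growth, and it is why repressors for use in cells are better built on TetR.

Here the proteins are made without cells and meet only a defined duplex. There is no genome to silence and no growth to lose, so both constructs are suitable.

She should proceed normally, calculating the fraction bound as bound/(bound + free). With DNA well below the dissociation constant Kd, she can fit that fraction to P/(Kd + P), where P is the active protein concentration, and compare the two Kd values.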